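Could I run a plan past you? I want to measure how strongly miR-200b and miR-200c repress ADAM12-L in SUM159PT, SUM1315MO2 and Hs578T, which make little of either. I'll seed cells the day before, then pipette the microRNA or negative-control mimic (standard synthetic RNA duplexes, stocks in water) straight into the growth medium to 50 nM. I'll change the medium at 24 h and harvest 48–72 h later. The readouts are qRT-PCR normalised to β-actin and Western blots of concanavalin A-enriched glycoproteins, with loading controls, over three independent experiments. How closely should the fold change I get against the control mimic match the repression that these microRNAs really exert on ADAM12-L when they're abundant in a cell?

The step that matters most is getting the duplex into the cytoplasm, and your plan includes no transfection reagent or electroporation. Standard mimics are large, highly charged molecules that do not cross membranes unaided. The little that is endocytosed mostly stays in endosomes or is degraded, while serum nucleases attack what remains outside.

Useful repression requires enough mimic to load Argonaute, and naked duplex at 50 nM should fall far short in all three lines. Free uptake generally needs conjugated or specially modified oligonucleotides, often at higher concentrations. The negative control cannot reveal this failure, because it stays outside too.

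I would therefore expect a fold change near 1 for both ADAM12-L mRNA and protein, however strongly these microRNAs really repress it. That would be a reproducible result that says nothing about targeting.

Complex the mimics with a lipid reagent such as RNAiMAX in serum-free medium, starting at roughly 10–50 nM, and treat the control identically. Confirm functional delivery in each line by a fall in ZEB1 or repression of a miR-200 reporter. Measuring the mimic by qPCR is insufficient, since surface-bound and endosomal RNA also count. With delivery confirmed, your readouts should give a reasonable measure of repression at high microRNA abundance.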